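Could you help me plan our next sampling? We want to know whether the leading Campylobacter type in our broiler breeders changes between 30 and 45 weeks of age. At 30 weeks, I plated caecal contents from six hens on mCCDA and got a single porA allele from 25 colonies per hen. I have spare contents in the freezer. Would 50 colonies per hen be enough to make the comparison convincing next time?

Spend the effort on deep porA amplicon sequencing instead. Fifty matching picks could still come from a type making up only a fifth or so of the population, because types that grow on a plate are not necessarily picked in proportion. Your 30-week leader is therefore still unknown.

1. At 45 weeks, mix each sample, freeze half and plate from the rest. Save any isolates, then collect all growth, including merged patches.
2. Extract DNA from these sweeps and, with bead beating, from the contents at both ages. Start with a tenfold dilution to ease inhibition.
3. Run triplicate high-fidelity PCRs of the short variable region, with blanks and a known mixture, and sequence deeply.
4. Resolve exact variants of any length. Drop chimeras, variants with stop codons and those totalling ten reads or fewer. Confirm that rarefaction levels off, then equalise depth.
5. Compare ages using the direct reads, and use the sweeps to see what is culturable.

PCR can skew proportions, so treat narrow leads cautiously. Evidence for picking bias is limited, but comparing your old picks with their direct reads will test it locally.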